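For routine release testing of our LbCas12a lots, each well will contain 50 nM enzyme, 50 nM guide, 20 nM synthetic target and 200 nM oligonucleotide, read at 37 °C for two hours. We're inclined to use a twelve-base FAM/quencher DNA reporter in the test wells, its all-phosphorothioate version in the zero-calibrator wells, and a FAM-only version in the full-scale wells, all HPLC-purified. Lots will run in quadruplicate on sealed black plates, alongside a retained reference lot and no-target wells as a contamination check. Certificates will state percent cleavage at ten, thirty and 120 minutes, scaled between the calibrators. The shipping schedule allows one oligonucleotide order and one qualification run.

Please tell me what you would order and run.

The phosphorothioate reporter is a doubtful zero. That backbone slows nucleases without necessarily stopping them, and here it would spend two hours with activated Cas12a. Some labs find that Cas12a cuts such reporters, while others see little or no cleavage. Any cleavage would raise the baseline and make partial digestion look smaller, just as a weaker lot would. How much it would drift is uncertain, but a single order leaves no room to recover. Ordinary reporter without enzyme gives the intact signal with exactly the right chemistry. The no-target wells cannot serve instead, since contaminating nuclease would then be subtracted away.

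The FAM-only standard is less troubling. Its brightness may differ somewhat from that of cleaved fragments, but this affects all lots equally and will show against the reference plateau. Sealing and calibrators read at the same times should cover evaporation and bleaching.

A high reading is also ambiguous. With 50 nM enzyme and only 20 nM target, a half-inactive lot could form as much activated complex as a perfect one. Each complex then needs only ten turnovers to exhaust the reporter, so both lots may be near completion by the first time point. Agreement with the reference would say little about potency.

I would order the ordinary FAM/quencher reporter and its FAM-only version, omit the phosphorothioate, and use enzyme-free reporter wells as the zero. I would also make enzyme limiting. On the qualification plate, run the lots and reference in quadruplicate at 50, 10, 5, 1 and 0.5 nM enzyme, reading every minute or two, with the other concentrations and no-target wells unchanged. Adopt the concentration at which the reference is well short of completion at thirty minutes and clearly separated from its half dose, and state that concentration on the certificates.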